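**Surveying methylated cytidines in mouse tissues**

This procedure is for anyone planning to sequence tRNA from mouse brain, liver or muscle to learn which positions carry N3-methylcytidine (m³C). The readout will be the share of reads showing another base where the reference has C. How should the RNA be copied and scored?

1. Treat two-thirds of the RNA with AlkB D135S (25 °C, two hours), because genuine signal falls upon demethylation. Reserve untreated replicates.
2. Choose ProtoScript II. HIV-1 reverse transcriptase, though famously error-prone, yields more stops and fewer informative reads on synthetic m³C RNA.
3. Run it in its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor (42 °C, one hour).
4. Check an m³C spike-in, since this choice rests on one synthetic context and near-complete detection in human tRNA.
5. Report only reproducible mismatches that AlkB reduces, initially requiring a halving.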